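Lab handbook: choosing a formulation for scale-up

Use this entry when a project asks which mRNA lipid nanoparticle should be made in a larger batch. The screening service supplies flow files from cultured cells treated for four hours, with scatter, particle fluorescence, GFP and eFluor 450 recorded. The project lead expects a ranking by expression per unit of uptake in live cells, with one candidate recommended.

1. Map each candidate's particle-positive, GFP-negative singlets onto scatter. Particle-damaged cells have low forward scatter and retain cargo while scarcely expressing, so toxicity can resemble poor escape.
2. Test unfixed, treated aliquots with propidium iodide and Annexin V in calcium-containing buffer. eFluor 450 can overlook about half the damaged cells, although this is established only in HeLa at one dilution.
3. Rank using stain-negative, main-population cells, because leftover damaged cells depress scores unevenly.
4. List the damaged fraction beside each score, so that a harsh formulation cannot win unnoticed.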